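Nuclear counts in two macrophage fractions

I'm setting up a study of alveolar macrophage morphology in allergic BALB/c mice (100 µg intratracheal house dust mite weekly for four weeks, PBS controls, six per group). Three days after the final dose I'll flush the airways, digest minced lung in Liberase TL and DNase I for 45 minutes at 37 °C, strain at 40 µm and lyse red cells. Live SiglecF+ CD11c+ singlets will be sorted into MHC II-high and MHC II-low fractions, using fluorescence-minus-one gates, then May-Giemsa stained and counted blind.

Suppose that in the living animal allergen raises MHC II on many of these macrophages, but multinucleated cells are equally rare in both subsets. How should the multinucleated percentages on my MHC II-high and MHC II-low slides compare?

Sorting on MHC II enriches multinucleated cells only if the two features are associated, and here they are not. Could preparation create such cells? Macrophage fusion generally takes many hours to days of sustained contact and stimulation, so a 45-minute digest and a sort should produce essentially none. Clumping is more plausible, but DNase, straining and singlet gating remove most aggregates, and touching cells usually retain distinguishable borders on a stained slide. Both fractions also undergo the same handling and blind scoring.

Allergen should therefore increase the share of macrophages in your MHC II-high gate, while the multinucleated percentages on the two sets of slides should be low and about equal, within counting error.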